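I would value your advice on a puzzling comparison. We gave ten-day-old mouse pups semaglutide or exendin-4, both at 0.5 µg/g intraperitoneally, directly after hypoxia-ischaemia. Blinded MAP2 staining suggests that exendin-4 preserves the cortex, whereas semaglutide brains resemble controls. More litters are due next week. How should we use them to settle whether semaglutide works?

Most people would repeat with more pups, but that preserves a possible bias. This semaglutide dose can cause prolonged hypoglycaemia and deaths in injured neonates, hiding protection, while exendin-4 is tolerated.

Instead, count deaths and measure glucose in injured pups from each group before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, compare vehicle and single 0.25 and 0.5 µg/g doses, each with and without oral glucose, starting at 2 mg/g. Remeasure to confirm correction. The explanation remains unproven, and those controls let you test it.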